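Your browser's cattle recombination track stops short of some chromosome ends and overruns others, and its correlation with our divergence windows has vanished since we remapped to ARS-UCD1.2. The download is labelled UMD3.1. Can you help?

The assembly mismatch is almost certainly the cause. The track uses UMD3.1 coordinates, and ARS-UCD1.2 changed chromosome lengths and corrected misplaced and inverted segments, so your windows are now paired with the wrong recombination rates.

I would move the underlying markers and rebuild the track:

- Get the marker table with genetic positions from the original map publication. Look up ARS-UCD1.2 positions by SNP name, or use UCSC liftOver from bosTau8 (UMD3.1.1, which shares UMD3.1's chromosome coordinates) to bosTau9.
- Drop markers that map ambiguously, change chromosome or break the map order. Plotting cM against the new position makes these obvious, since each chromosome's curve should only rise.
- Interpolate cM at your window boundaries and divide each difference by the window length to get cM/Mb. Leave windows beyond the outermost markers or across rearrangements as missing.

If you only have the binned track, lift its intervals, keep those that map in one piece with a length change under about 10%, and average them into your windows, weighting by overlap.

The overruns should disappear and the correlation should return. If it doesn't, compare old and new divergence in regions that lift cleanly. Disagreement points to your remapping or filters, while agreement suggests that the original correlation depended on the regions you dropped.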